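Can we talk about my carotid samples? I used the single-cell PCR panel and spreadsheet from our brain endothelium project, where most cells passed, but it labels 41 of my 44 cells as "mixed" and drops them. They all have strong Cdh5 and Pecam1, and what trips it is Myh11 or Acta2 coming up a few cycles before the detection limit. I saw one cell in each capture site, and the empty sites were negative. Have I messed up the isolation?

I doubt you have. These are most likely good endothelial cells, and the spreadsheet's rule is too strict. Freshly isolated aortic endothelial cells can all carry a little Myh11, which targeted preamplification readily detects, and carotid probably behaves similarly. The artery has a thick muscular wall, whereas a brain preparation is mostly capillaries.

The signal could be RNA carried over from digestion or real low-level expression, particularly Acta2 in diseased or ligated arteries. Negative empty sites argue against heavy free RNA contamination, but they don't exclude RNA or fragments stuck to the cells. True doublets are the least likely explanation, given your images and the proportion affected.

The quickest check uses the data you already have. Plot Myh11 and Acta2 Ct against Cdh5 Ct for all 44 cells. Traces should give late signals, while doublets should stand apart with early ones. If you have real smooth muscle cells run on the same platform, compare with those, remembering that seven cycles later means roughly a hundredfold less transcript. Confirm identity with other genes from both lineages, as your panel allows: endothelial Gpr116 (Adgrf5) and Eltd1 (Adgrl4) should generally be present, and smooth muscle Cnn1, Tagln or Lgr6 low or absent.

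Then change the rule in a copy of the spreadsheet to judge Myh11 and Acta2 by level. As a starting point, I would put each cutoff midway between the endothelial and smooth muscle median Cts, provided it falls in a clear gap. Keep cells with later or absent signals, call a cell mixed if at least two smooth muscle markers come within three to four cycles of a typical smooth muscle cell, and mark the rest as ambiguous. Without that reference, exclude only the clear outliers. Keep the weak signals as a flag, record the change, and check that your conclusions hold without the highest cells.

Next time, include a few smooth muscle cells from the same digest to set the cutoff, and add an extra gentle wash before loading, though low Myh11 may persist. If you use a dye-based assay, check that the late products melt at the right temperature. You would only need staining or RNA in situ hybridisation if you wanted to claim that the endothelium really expresses these genes.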